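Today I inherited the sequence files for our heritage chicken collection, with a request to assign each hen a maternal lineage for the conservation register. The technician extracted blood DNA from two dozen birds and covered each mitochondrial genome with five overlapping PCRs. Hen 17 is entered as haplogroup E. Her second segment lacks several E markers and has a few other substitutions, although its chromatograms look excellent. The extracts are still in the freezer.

Above all, I need fresh PCRs from her extract on both sides of the disagreement: the complete second segment with its overlaps, and at least one of the four that say E. Old amplicons would only carry a handling error forward.

My reasoning is that her mitochondria have one unrecombined ancestry, so this pattern may represent two birds. Segment two is probably the visitor. But suppose it alone is hers. Repeating only that segment would reassure me, and I'd register another hen's lineage.

To choose informative sites, I'll first find which haplogroup or flockmate explains segment two. Chicken lineages are less thoroughly mapped than human ones, so a poor match won't clear the assembly. With this much DNA, I may as well test all five segments and type each independently.

If everything now says E, I'll substitute the whole new segment. If the four change, she gets completely resequenced. Unchanged reads fitting one lineage mean private variants, while two stubborn lineages send me looking for contamination or nuclear copies. Afterward, I'll inspect markers and overlaps, and check whether another hen received her segments.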